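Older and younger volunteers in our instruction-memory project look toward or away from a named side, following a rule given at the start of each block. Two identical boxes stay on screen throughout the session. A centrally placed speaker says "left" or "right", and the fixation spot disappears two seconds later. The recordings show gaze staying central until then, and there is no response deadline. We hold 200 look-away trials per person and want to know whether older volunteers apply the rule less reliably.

1. Decide whether an average will serve. It misleads in antisaccade tasks where a cue suddenly appears to one side and the eyes can leave while it is still drawing them. That pull peaks near 100 ms in urgent tasks, and reflex-like errors often come at 160–250 ms in unhurried human ones. Groups can then differ just through response timing, so accuracy must be plotted against cue-to-saccade time.

2. Note what these volunteers experience. Nothing appears at either side, and the instruction is two seconds old before anyone moves. There is no onset to capture gaze and no need to guess, so go ahead with percent correct.

3. Remove trials with blinks or lost tracking, using the same criteria at both ages. Report the losses, because poorer tracking in one group could bias the comparison.

4. Score the first saccade as correct within 45° of the required box and as an error within 45° of the other. Count intermediate directions separately, so that poor aim is not confused with a wrong choice.

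5. Calculate correct / (correct + errors) for each volunteer. All usable trials belong in this one figure, since all allowed ample time to interpret the word.

6. Compare the group means, and bootstrap volunteers for a 95% confidence interval. People are the independent units, and treating their trials as independent would overstate your certainty.

7. Look over the individual scores and a sample of traces, as in any eye-tracking project. This shows whether one confused volunteer drives the result. Evidence on error timing is not uniform across laboratories, so use the same inspection to verify that wrong choices follow the full wait.

8. Report the difference as one in how reliably the rule is applied. That is the question asked, and this design measures it directly.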